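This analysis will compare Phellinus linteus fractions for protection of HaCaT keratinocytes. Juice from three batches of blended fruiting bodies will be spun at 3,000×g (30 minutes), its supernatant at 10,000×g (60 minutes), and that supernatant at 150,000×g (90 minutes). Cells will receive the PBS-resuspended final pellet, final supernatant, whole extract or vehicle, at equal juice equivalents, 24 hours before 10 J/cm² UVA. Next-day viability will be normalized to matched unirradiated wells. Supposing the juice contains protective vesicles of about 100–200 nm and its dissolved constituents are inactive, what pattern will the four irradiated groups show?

Differential centrifugation of vesicles was developed largely on culture media and body fluids. It relies on contaminants sedimenting much faster than vesicles, and on a liquid thin and light enough for the vesicles to pellet. Blended fungal tissue differs in containing spores, wall fragments and abundant polysaccharide.

Spores could confuse the result if they reached the final pellet in quantity. However, they are several micrometres across and, by a rough size-squared estimate, sediment hundreds of times faster than the vesicles or more. The 3,000×g spin should remove nearly all of them, and the hour at 10,000×g provides a second clearance. Stray spores from a disturbed pellet are unlikely to supply measurable protection.

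Polysaccharides could raise viscosity and leave vesicles in the final supernatant. Yet 150,000×g for 90 minutes is generous for particles of 100–200 nm, so the juice would need to be markedly syrupy for most to remain suspended. Some vesicles will be lost during clearing and resuspension, which should weaken the pellet's effect without reversing the ranking. Any dissolved material carried into the pellet is inactive by the stated assumption.

The expected pattern is therefore that whole extract and resuspended pellet both preserve viability after UVA, with the pellet similar to or somewhat below whole extract at equal juice equivalents. The final supernatant should be close to vehicle, with both showing the full UVA-induced loss. Normalization to matched unirradiated wells accounts for simple effects of the fractions on growth or assay background.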